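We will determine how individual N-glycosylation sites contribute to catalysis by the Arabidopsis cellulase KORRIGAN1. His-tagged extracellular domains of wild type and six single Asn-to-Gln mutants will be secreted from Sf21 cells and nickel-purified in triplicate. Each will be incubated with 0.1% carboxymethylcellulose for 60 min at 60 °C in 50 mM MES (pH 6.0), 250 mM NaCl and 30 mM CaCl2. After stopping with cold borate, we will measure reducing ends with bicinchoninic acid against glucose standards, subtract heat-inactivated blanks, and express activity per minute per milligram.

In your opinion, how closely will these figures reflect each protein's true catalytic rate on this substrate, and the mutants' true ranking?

Let's start with what dividing by 60 minutes assumes: the enzyme must work steadily for the whole hour. We are holding a protein from a plant that grows near 22 °C at 60 °C. Glycans, calcium and substrate may offer some protection, but we would expect this domain to unfold, probably within minutes.

How much would that matter? To get within about 10% of the initial rate, we need a half-life above three hours. With an illustrative half-life of five minutes, we collect only about seven minutes' worth of product and report 12% of that rate. Subtracting heat-inactivated blanks removes background but cannot restore the lost activity.

Then we have the comparison between mutants. Glycans often stabilise proteins, and near an unfolding transition a small stability change can alter lifetime severalfold. Once the enzyme dies early, total product reflects catalytic rate multiplied by lifetime. A mutant with normal catalysis and a third of the lifetime would look threefold less active, and all three preparations would agree.

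So we should expect figures well below the true catalytic rates, possibly near the blank, and a ranking that reflects heat survival as much as catalysis. We should move the assay to about 25–30 °C, sample at several times through the hour, and use the linear initial slopes. Preincubating each protein for an hour at that temperature before adding substrate will show whether any mutant still decays. We can then measure thermal stability separately.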